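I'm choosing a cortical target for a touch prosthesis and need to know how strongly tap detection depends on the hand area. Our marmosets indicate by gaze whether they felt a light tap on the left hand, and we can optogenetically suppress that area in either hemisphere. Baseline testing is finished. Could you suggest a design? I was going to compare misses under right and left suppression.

Suppress both hand areas simultaneously on some trials, mixed with right-only, left-only and unsuppressed trials. Keep each site's dose constant and include no-tap trials throughout. Contralateral suppression can promote "no" and ipsilateral suppression "yes", so comparing misses could oversell your target.

Reports conflict, and mouse findings may not transfer, so look for opposing false-alarm changes that disappear under bilateral suppression. If bias cancels, calculate d′ = z(hit rate) − z(false-alarm rate) at each tap strength. Its fall from unsuppressed to bilateral trials estimates the area's sensory contribution, possibly a much smaller one.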